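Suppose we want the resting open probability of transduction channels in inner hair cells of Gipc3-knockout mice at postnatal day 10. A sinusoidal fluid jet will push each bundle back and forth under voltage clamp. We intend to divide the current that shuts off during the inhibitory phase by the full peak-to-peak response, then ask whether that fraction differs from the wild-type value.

Let N working channels each carry current i, with resting open probability P. Provided the inhibitory phase closes them all, the resting current is R = NiP. If the excitatory phase opens a fraction f, the peak-to-peak response is I = Nif. Hence R/I = P/f, which overstates P whenever f is below one.

In these mutants f probably is below one, since the same sinusoid evokes more current after an excitatory step. Their extra stereocilia rows could supply the increase, or altered adaptation or mechanics could draw more from the usual rows. Stronger oscillation can split the bundle and lose current, spoiling the denominator again.

Therefore keep a safe amplitude and record a burst, a step toward the tallest row, and an identical burst in each genotype. Call the mean responses I₁ and I₂. Measure R before the step, which might shift the resting point. Include step-free pairs, check recovery with a small stimulus, and exclude sweeps after splitting.

Report both currents and compare genotypes using R/I₂, treating it as an upper bound on P wherever the excitatory peaks fail to flatten.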